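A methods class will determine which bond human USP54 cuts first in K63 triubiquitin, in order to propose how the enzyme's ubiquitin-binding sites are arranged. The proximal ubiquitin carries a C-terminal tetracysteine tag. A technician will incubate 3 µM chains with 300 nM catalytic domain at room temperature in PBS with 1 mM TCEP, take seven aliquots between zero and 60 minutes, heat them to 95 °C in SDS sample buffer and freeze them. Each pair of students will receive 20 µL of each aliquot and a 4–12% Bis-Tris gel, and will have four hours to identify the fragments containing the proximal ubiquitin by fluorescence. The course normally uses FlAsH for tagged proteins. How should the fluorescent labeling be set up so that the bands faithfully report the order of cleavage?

I start with what the bands must distinguish. Cutting the distal bond first gives tagged diubiquitin, whereas cutting the proximal bond gives tagged monoubiquitin. FlAsH should work if it labels these equally and detects them early, before secondary cleavage blurs the order.

Is there enough material? Twenty microliters at 3 µM is 60 pmol, or 30 pmol if sample buffer diluted it twofold. Ten percent cleavage then gives 3 pmol, about 30 ng of a 10 kDa fragment. That should be visible on a fluorescence imager, although fainter products could be marginal.

Could I label the chains beforehand? That is convenient, but it puts an arsenical into a reaction with a cysteine protease. Assuming 10 µM dye over 3 µM tag, 7 µM remains free, over twenty times the 0.3 µM enzyme. Inhibition is a risk, as is the bound dye altering recognition of the proximal ubiquitin. Labeling after quenching avoids both, and the tetracysteine complex can form in SDS.

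But will the tag still be reactive? FlAsH needs four reduced cysteines. The tag supplies 4 × 3 = 12 µM thiol against 1,000 µM TCEP, initially ample. However, TCEP is prone to air oxidation in neutral phosphate, and these samples will be heated, frozen and stored. I cannot assume that excess survives. Oxidized tags could go dark or form disulfide dimers, and fresh reductant is an easy remedy.

Time also looks sufficient, assuming 45 minutes for labeling, 50 for electrophoresis and 30 for imaging, totaling 125 of the 240 minutes.

I would therefore keep FlAsH, digest unlabeled chains, and have students label the thawed aliquots. They should add fresh neutral TCEP to about 5 mM and FlAsH-EDT₂ to about 20 µM, warm briefly to 70 °C, and leave them for 30 minutes in the dark at room temperature. They can then run the gel in MES buffer and image it unfixed. I am fairly confident that the earliest fluorescent product will identify the preferred bond.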